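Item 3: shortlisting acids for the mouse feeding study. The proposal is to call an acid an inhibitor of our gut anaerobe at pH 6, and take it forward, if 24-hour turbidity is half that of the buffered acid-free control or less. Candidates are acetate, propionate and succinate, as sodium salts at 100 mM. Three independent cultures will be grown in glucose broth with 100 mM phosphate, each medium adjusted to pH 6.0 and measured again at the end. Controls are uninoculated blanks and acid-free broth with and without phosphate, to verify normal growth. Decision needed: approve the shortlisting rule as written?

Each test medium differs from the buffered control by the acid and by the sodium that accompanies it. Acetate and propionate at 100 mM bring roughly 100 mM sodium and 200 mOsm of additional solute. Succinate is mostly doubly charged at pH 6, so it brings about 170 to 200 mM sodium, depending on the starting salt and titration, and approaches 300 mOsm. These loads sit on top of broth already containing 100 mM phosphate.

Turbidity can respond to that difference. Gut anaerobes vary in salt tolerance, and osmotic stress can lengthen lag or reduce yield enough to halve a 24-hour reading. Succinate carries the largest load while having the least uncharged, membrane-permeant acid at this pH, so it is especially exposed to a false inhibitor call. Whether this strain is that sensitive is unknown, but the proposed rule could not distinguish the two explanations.

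Would the same acid inhibit without the phosphate beneath it? The design includes plain broth, phosphate alone and phosphate with acid, but never acid alone. Two stresses that are each tolerated might suppress growth together, and the rule would credit all of that to the acid. Argument cannot say whether this strain behaves that way.

Experimental evidence, though limited, shows that it can happen. Near pH 6, phosphate that is harmless by itself at 100 mM can deepen inhibition by propionate and make otherwise harmless succinate look strongly inhibitory. Ionic strength is a possible cause, but that is not established.

The rule should not be approved as written. Run each acid at 100 mM, and an acid-free control, with 0, 10, 50 and 100 mM phosphate, keeping three cultures and a starting pH of 6.0. Compare each acid with the control at its own phosphate level, and use the final readings to find the weakest buffer that holds pH within about 0.3 units. Apply the halving threshold there, and record any inhibition confined to strong phosphate as dependent on the buffer.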